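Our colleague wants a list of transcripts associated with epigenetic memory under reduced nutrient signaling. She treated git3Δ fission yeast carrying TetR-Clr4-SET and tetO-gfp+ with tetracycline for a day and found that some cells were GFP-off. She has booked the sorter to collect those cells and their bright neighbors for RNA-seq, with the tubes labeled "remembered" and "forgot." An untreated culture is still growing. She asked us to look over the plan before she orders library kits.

The gene list depends on those labels being true, and the untreated culture should be examined before anything is ordered. Although git3Δ reduces Epe1 and increases spreading at the mating-type boundary, it does not reproduce epe1Δ at this reporter. Silencing is impaired while the tether is still bound. Bright cells may therefore never have been silent, and dark ones may simply be the low tail of a leaky population.

This behavior is not widely confirmed, so she should run the untreated cells beside silenced wild type and an unsilenced control, gate on GFP-negative cells, and inspect the full histograms. If the mutant is shifted, she should report an initial silencing defect and cancel the proposed sequencing. Scaling by the starting off fraction would not establish what the sorted cells had inherited.

If there is a distinct off population, a reasonable but unvalidated alternative is to sort it before release, verify H3K9 methylation by ChIP, and culture it with and without tetracycline. Any later findings would describe that subset alone. She should also measure Epe1 protein, since RNA-seq would miss its translational decrease.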